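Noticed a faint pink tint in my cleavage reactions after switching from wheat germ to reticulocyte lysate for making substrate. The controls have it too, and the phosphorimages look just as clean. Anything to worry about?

No, that's just haemoglobin from the reticulocyte lysate, and the colour doesn't affect phosphorimaging, so carry on. If you ever see distorted bands around 15 kDa, where globin runs, load less lysate, aiming for about 1 to 2 µL per lane.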